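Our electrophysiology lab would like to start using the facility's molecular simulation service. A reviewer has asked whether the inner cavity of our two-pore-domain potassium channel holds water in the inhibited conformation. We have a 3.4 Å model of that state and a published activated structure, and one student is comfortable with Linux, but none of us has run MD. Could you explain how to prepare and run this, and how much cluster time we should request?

Request about 2,000 GPU hours. That covers three 500 ns runs per state at 100 ns/day, with ample room for repeats.

1. Build both states identically in CHARMM-GUI Membrane Builder, using POPC, 150 mM KCl, CHARMM36m and TIP3P water. Complete missing side chains, and keep filter potassium ions, disulfides and any bound inhibitor.
2. Have the facility check the setup, especially protonation and inhibitor parameters, then run the supplied equilibration.
3. Restrain the backbone for 50 ns while the cavity fills, then run production unrestrained. Drying can require the inner helices to move together, so restraints can keep a cavity artificially wet.
4. Plot cavity water counts and width until they plateau, with the activated state as your comparison. Trust narrowing only if it is modest, reproducible and absent from the activated runs. Start one replica per state with an emptied cavity to test whether it refills.

Watch for lipid tails entering through the side fenestrations, since they can dry the cavity themselves.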